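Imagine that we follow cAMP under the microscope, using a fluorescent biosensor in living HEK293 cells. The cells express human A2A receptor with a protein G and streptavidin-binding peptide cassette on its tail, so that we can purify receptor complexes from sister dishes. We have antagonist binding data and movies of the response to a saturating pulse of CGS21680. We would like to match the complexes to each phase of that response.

Would those movies reveal a receptor that needs about twenty times more agonist? They might well miss it, and antagonist affinity would look normal. Yet that is what this cassette does on the A2A tail, long as the tail is, and changing the detector cannot repair it. So put the cassette on the short N-terminus, where signalling is preserved. Then image a full concentration series within the sensor's range, alongside untagged cells with similar receptor numbers. Divide the tagged EC50 by the untagged EC50. You want about one, with similar maxima.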